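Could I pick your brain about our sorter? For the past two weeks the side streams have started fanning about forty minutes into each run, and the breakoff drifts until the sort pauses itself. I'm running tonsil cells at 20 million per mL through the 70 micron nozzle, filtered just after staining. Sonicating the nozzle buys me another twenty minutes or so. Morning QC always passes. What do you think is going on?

Your tonsil cells are probably reaggregating while they wait, with DNA from dying cells gradually fouling the nozzle. Run sterile buffer or beads for an hour to check.

1. If that stays stable, fix the sample. Dilute to 5 to 10 million per mL in EDTA-free buffer with calcium, 5 mM magnesium chloride and 50 to 100 µg/mL DNase I. Keep it chilled and filter small aliquots immediately before loading. If fouling persists, remove dead cells over Ficoll and use the 100 micron nozzle.

2. If that drifts too, purge air from the sheath filter, replace the nozzle seal, clean the flow cell and try a spare nozzle. Call service if it continues.

Ask what changed two weeks ago, particularly tissue transit time or buffers, and whether other users are affected.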